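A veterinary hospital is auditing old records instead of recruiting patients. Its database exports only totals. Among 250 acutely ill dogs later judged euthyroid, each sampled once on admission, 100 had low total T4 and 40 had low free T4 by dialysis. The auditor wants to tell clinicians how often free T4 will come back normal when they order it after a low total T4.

The tempting answer is 210/250, or 84%, but it counts dogs whose total T4 would never prompt the order.

1. Among N dogs, let t be the fraction with low total T4 and f the fraction with low free T4.
2. Dogs with normal total T4 almost always have normal free T4, so assume that all Nf low results fall among the Nt dogs.
3. If high results are rare, Nt − Nf of those dogs test normal.
4. Dividing by Nt gives p = 1 − f/t. Here, p = 1 − 0.16/0.40 = 60%.

This estimate is local. Evidence elsewhere is limited and inconsistent, spanning roughly 40% to 97% without an established explanation, and changing kit, laboratory and storage together can shift the answer greatly. Check it by asking the laboratory for paired results from similarly ill euthyroid dogs with low total T4, and report that proportion with an exact binomial interval.

Clinicians should also hear that low free T4 during illness does not prove hypothyroidism. They should retest recovered dogs two to four weeks after discharge.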